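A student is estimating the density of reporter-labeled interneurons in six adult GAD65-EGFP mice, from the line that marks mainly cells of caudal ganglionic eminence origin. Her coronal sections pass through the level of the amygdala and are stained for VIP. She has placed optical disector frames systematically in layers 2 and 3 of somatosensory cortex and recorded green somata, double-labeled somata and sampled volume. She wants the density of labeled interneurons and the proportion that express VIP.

A hasty decision to discount a third of these green cells as principal neurons would make the density a third too low and inflate the VIP proportion by half. Following how the counts arise shows why.

1. A cell enters the tally because it expresses EGFP. The green count G is thus the sum of labeled interneurons I and labeled excitatory cells E, so G = I + E.

2. Define the excitatory share as p = E/G. Substitution gives I = G(1 − p).

3. For a sampled volume V, the density of labeled interneurons is D = G(1 − p)/V. If K of those interneurons contain VIP, their proportion is F = K/[G(1 − p)].

4. The value of p depends on the line and the region. In the basolateral amygdala, limited immunostaining suggests that it is about one third for this line. Counting there would call for measuring p with an excitatory marker such as CaMKII and identifying cells independently of their fluorescence.

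5. Her frames lie in somatosensory cortex, where this line's selectivity for interneurons is established. The amygdala appears in the same sections but contributes no cells to her tally. She can take p as approximately zero, with no correction or extra sampling.

6. The expressions reduce to the usual ones, D = G/V and F = K/G. Here V is the number of disectors multiplied by frame area and disector height, with tissue shrinkage handled in the normal way.

7. She calculates D and F for each mouse, then reports the mean and spread across the six animals, since the animal is the independent unit.

She can go ahead with the counts she has. The results describe the labeled, mainly caudal ganglionic eminence-derived population, which is the subset of cortical interneurons she set out to measure.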